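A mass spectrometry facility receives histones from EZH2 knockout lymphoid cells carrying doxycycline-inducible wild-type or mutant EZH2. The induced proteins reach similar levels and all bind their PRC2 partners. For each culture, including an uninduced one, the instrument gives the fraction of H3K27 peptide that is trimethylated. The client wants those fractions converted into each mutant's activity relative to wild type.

Model an induced culture's trimethyl fraction as M = B + aW, where B is background, W is wild type's contribution and a is relative activity. Uninduced cells may give B + C, because EZH1 can accumulate without EZH2 and recedes when even inactive EZH2 returns. Subtracting them yields (aW − C)/(W − C), which understates impaired mutants.

Inducing a catalytically dead EZH2 that expresses and assembles normally isolates B. Request that sample and calculate a = (M_mutant − M_dead)/(M_WT − M_dead) per replicate.

Evidence for C is narrow and its attribution to EZH1 correlative, so measure it as M_uninduced − M_dead.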